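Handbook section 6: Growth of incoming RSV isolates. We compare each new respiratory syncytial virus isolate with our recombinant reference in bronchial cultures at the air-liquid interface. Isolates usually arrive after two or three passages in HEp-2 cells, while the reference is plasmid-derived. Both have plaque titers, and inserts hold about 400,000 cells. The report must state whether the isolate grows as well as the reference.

A single curve at MOI 0.01 can wrongly label an isolate a poor grower. Passaging can accumulate defective interfering particles, which form no plaques but compete with intact virus and induce interferon.

1. Infect at MOIs of 0.001, 0.01 and 0.1, here 400, 4,000 and 40,000 PFU. Interference increases with dose, so a series exposes it.
2. Use at least three inserts per virus and dose from one batch, so that batch differences cannot mimic strain differences.
3. Record 0.001 as primary beforehand, because intact and defective particles share cells least often there. This value rests on limited influenza evidence, so let the series verify it.
4. If any insert stays uninfected, raise the lowest dose threefold for both viruses, since failed infections distort averages.
5. Test log titers for a strain-by-dose interaction, allowing for repeated sampling. Lagging only at higher doses suggests a stock artifact. Lagging throughout supports a strain difference, and lagging only at 0.001 may reflect slower spread.
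6. Retest suspected artifacts at 0.001 and 0.1 with an independent stock, because a true strain property should recur.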